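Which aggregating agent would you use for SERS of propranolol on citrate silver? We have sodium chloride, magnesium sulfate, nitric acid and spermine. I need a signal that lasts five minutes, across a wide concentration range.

I'd start with magnesium sulfate. Sulfate binds silver weakly, so it leaves the surface available to propranolol, and magnesium aggregates citrate colloid at low concentrations.

1. Mix 450 µL colloid with 50 µL sample and leave it for a minute. Near neutral pH, propranolol is positively charged and attracted to the particles.
2. Add magnesium sulfate to about 2 mM final and mix the same way each time.
3. Compare 0.5, 1, 2 and 5 mM at your lowest and highest drug concentrations, recording every 30 seconds for ten minutes. Choose the dose with the flattest five-minute window, even if another is briefly brighter.
4. Read everything at a fixed delay, including a blank.

Sodium chloride at about 20 to 50 mM is my second choice, and is worth trying if the signal is weak or citrate bands intrude, since chloride displaces citrate and can help cations adsorb. Nitric acid adds a pH variable you don't need, while spermine is better for anionic analytes and may compete with yours.

At high concentrations, propranolol can aggregate the colloid itself and saturate the surface, so dilute those samples. If the signal still fades too quickly, use less salt or add a little thickener, such as hydroxyethyl cellulose, once aggregation has developed.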